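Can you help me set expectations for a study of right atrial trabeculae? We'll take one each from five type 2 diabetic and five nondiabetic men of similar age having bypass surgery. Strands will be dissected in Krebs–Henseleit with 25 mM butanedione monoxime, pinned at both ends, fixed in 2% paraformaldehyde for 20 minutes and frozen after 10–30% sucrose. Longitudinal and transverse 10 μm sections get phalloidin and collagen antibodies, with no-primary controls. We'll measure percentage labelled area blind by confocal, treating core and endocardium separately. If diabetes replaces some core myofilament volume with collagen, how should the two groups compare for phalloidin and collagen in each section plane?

The governing principle is that the area fraction of a component in representative thin sections estimates its volume fraction, whatever the section orientation. Myofilaments and collagen will look like bands longitudinally and like profiles surrounded by a mesh transversely, but a change in their share of the volume should appear in both planes.

Hand selection and pinning could introduce differences in strand size or stretch. Stretch, however, lengthens and narrows the tissue at nearly constant volume, changing absolute cross-sectional area much more than percentage composition. Butanedione monoxime also limits contracture during dissection. Thin strands have proportionally more collagen-rich endocardium, which could distort whole-strand measurements, but analysing the core separately removes most of that effect. To reverse the comparison, selection would have to favour markedly more fibrotic cores in the nondiabetic group, and nothing in the plan suggests this.

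A second consideration is that a longitudinal section can graze the surface or run along a collagen septum, giving an unrepresentative field. This mainly adds scatter, and central sections imaged as single confocal planes should keep it modest. Brief paraformaldehyde fixation and sucrose cryoprotection preserve phalloidin binding and generally suit collagen staining, with no evident reason to affect the groups differently.

Diabetic cores should therefore show a lower percentage of phalloidin-labelled area and a higher percentage of collagen-labelled area in both longitudinal and transverse sections. The differences should be broadly similar between planes, with transverse sections probably giving steadier estimates. Collagen gain need not exactly equal phalloidin loss, since mitochondria, nuclei and other spaces are unlabelled, and a small change may not reach significance with five men per group. The premise makes no prediction for the endocardium.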